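A biological part can seem dispensable when an experiment never calls on it. Take SEC23A, a protein that helps cells export other proteins. Depleting it hardly matters in cells with little to ship, probably because a relative handles light traffic. In cells shipping a lot, delivery clearly slows. The verdict depends on the demand.

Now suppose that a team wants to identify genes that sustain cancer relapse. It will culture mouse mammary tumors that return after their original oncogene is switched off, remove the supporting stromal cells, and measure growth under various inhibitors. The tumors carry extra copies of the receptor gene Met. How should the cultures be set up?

Purifying the cells may leave a pathway unemployed. Much as cargo creates work for SEC23A, the stromal growth factor HGF creates work for Met. Without it, cells may barely divide, blocking Met changes little, and a real driver gets crossed off.

Extra copies of Met do not always remove the need for HGF, nor do serum, EGF and insulin necessarily meet it. Evidence from different laboratories is mixed, so the team should test its own cells. That means adding 250 ng/mL HGF from the first plating, keeping a smaller culture without, and trying inhibitors under both conditions. A lack of effect counts only if the corresponding untreated cells multiplied.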